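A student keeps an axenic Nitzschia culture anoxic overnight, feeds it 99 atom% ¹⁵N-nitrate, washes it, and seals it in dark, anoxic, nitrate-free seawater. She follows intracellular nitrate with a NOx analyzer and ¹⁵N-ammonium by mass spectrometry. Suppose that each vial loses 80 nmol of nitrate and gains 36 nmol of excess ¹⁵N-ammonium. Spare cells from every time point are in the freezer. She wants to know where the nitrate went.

**1. Are 44 nmol missing?**

Not necessarily. Old nitrate can survive starvation and washing, leaving the store only about half labeled. The analyzer counts both isotopes, but her ammonium measurement misses unlabeled product.

**2. What should she measure next?**

She should extract at least three time-zero samples and determine f = ¹⁵N-nitrate / total nitrate.

**3. What is the ammonium yield if f is 0.48?**

Total ammonium formed is 36 / 0.48 = 75 nmol, provided f stayed constant. The yield is 75 / 80, or 94%, leaving little for other sinks.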